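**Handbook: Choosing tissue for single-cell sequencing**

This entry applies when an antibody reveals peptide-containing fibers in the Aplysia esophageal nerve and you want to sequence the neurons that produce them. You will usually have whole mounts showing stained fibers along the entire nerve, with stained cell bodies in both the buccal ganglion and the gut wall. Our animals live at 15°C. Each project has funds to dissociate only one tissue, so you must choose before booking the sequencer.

Tie off one nerve in the living animal, wait three days before fixing, and choose the tissue on the side that keeps its staining. Transport rates suggest that peptide should collect at the tie overnight, but it may never do so. The useful change is slower fading, probably because axons separated from their cell bodies degenerate.

1. Anesthetize the animal and keep its body in cooled, aerated seawater. Make a 1-1.5 cm incision in or just above the foot to reach the caudal-ventral buccal mass.
2. Knot 6-0 silk around one esophageal nerve, midway between the ganglion and the first branches. Pull hard enough to effectively sever the axons. Leave the other nerve alone, because it supplies your baseline.
3. Suture and seal with cyanoacrylate. Check recovery by confirming that feeding resumes after a day.
4. **Wait 72 hours.** Expect no change at one day and unreliable differences at two.
5. Remove the ganglion with both nerves attached, which preserves orientation. Fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.
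6. Immunostain and compare each segment along its length with the untied nerve, since a difference across the knot could mean either gain or loss. A faded ganglion side points to the gut, and a faded gut side points to the ganglion. Remaining fibers may be incompletely degenerated or have the opposite origin.
7. Before booking, confirm the source by backfilling toward it with biocytin and staining for the peptide. Use several preparations, because small neurons fill poorly.

An unchanged nerve justifies neither tissue. The timing rests on limited qualitative evidence for one peptide, so add a later time point if you have spare animals. Establish a fresh time course for another species, another temperature or an isolated nerve.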